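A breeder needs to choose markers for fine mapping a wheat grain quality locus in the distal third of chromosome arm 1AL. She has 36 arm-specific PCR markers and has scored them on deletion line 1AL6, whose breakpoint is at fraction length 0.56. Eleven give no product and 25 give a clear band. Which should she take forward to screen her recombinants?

**1. Can she discard the 25 that amplify?**

No. Despite its nominal breakpoint, 1AL6 retains some markers from the distal 0.61–1.00 bin. Discarding them could lose her closest flanking markers.

**2. How should she choose?**

She should score all 36 on 1AL1 (0.17) and 1AL3 (0.61) and advance those absent from both. Until then, all remain candidates.

**3. What makes a breakpoint trustworthy?**

Losses must nest, so that anything missing from a longer arm is missing from every shorter one. Evidence on 1AL6 is limited, so she should check her stocks with several known distal markers.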